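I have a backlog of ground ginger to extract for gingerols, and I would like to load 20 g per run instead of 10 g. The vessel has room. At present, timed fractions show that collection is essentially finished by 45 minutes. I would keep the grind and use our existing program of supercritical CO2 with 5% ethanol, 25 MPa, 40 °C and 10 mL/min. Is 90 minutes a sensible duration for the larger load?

The usual approach assumes a fixed extractable amount per gram and adjusts the time to reach it. Its flaw is that a weaker fluid, such as one with less ethanol, can lower the plateau, leaving a loss that extra time barely repairs. Your ethanol percentage, pressure and temperature all stay the same, however. Only the solvent supplied per gram each minute falls, so ordinary scaling is appropriate.

Match the solvent-to-feed ratio, F = flow × time / mass. You now use 10 × 45 / 10 = 45 mL/g. The larger load therefore needs 45 × 20 / 10 = 90 minutes, as you proposed.

Pack the bed evenly, collect fractions every 15 minutes on the first run, and confirm that the yield per gram matches your usual value. Stop sooner in future if the curve flattens early. If it falls short, look for channeling or an overloaded trap.

Reports on trading solvent strength for time disagree, so measure a new curve if you ever reduce the ethanol. For this backlog, use 90 minutes.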